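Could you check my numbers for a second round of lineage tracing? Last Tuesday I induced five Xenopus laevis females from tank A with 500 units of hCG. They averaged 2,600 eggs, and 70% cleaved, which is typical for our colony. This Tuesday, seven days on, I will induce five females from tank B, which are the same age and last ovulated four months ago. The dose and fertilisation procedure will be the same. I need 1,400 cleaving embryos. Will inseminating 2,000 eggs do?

Yes, plan on about 2,000 eggs, using your usual cleavage proportion: 1,400 / 0.70 = 2,000.

Sessions a week apart call for a special allowance when the same females are induced both times. Those animals lay about as many eggs again, but the eggs may fertilise less well, so one cautiously budgets for about two-thirds of the earlier cleavage proportion. Your second session uses tank B, whose females have had four months of rest. Inducing tank A last week has no bearing on their eggs, and your normal figure for rested females is the right estimate.

Go ahead as you ordinarily would. Five females should provide something like 13,000 eggs, which is ample. Take eggs from several of them and keep the clutches in separate dishes, since any individual clutch can be poor. Score cleavage in about 200 eggs per female as soon as the first divisions are clear. Your 2,000 eggs meet the target only on average, so be ready to fertilise more from the better females if the count runs low.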